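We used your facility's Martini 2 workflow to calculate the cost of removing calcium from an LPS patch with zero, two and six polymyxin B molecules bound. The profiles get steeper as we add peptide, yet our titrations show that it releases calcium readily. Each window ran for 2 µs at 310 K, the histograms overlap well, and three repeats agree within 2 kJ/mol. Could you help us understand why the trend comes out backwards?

My best bet is local freezing. In Martini 2, calcium depletion can immobilise LPS sugars, ions and nearby water. Polymyxin brings this on at milder depletion, which may reverse your trend. Frozen repeats can agree, and longer windows are unlikely to help.

For each window's final microsecond, make separate time-averaged lateral density maps of calcium, core sugars and headgroup water. Mobile beads blur, whereas frozen ones leave sharp spots. Also look for lipid A phosphate root mean square fluctuations dropping below those of an unbiased, peptide-free membrane. Compare profiles only where all three loadings stay mobile. If no such range exists, or steepening tracks freezing, report that displacement and freezing cannot be separated.

Martini's crude calcium and screened electrostatics also describe competition for phosphates poorly, so count contacts around calcium. Unchanged phosphate coordination with peptide sitting above the ion suggests trapping. If other ions loosen while yours stays put, sample several sites.

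The titration also couples peptide binding to calcium release. If you deleted calcium to balance the added peptide charge, you are pulling the remaining, more tightly held ions. Keep calcium numbers fixed and neutralise with chloride. For distance profiles, compare depths relative to a plateau beyond the peptides, since steepness alone doesn't measure affinity.

Freezing is only a suspected artefact, since polymyxin can order real LPS. Backmap the zero and six peptide systems to CHARMM36 and compare mobility and coordination over three runs of several hundred nanoseconds each. Calcium exchanges slowly there too, so quantifying release will need enhanced sampling. Polarisable Martini water with PME is cheaper, but check it for freezing and validate it against your titrations, which I would trust meanwhile.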